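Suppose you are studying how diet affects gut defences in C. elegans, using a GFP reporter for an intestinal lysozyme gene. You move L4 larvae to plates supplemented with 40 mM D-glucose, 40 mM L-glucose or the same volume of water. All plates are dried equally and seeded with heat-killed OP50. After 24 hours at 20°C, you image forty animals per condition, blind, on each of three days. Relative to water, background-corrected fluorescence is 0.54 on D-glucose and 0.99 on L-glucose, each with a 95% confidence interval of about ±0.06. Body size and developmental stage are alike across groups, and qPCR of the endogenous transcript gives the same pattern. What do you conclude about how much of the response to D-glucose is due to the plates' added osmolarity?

Both sugars enter the agar at 40 mM, and since neither dissociates, each adds about 40 milliosmoles per litre. Equal drying means that neither should become more concentrated than the other. As mirror images, they also diffuse alike, so the two plates start out osmotically matched.

The sugar next meets the lawn. Live OP50 would consume D-glucose and release acids while leaving L-glucose largely untouched, which would spoil the match. These bacteria are heat-killed, so that route is effectively closed, and the worms should eat far too little in a day to deplete the plate.

At the body surface and on entering the gut, the sugars still exert the same pull on water. Their paths then separate, because D-glucose is absorbed and metabolised while L-glucose should mostly stay in the lumen. If anything, that gives L-glucose the more persistent osmotic effect there, yet it leaves the reporter at 0.99. Absorbed D-glucose could become trehalose or glycerol and alter internal water balance, but that would be a consequence of its metabolism, separate from the osmolarity of the plate.

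Finally, the response becomes a fluorescence reading. Smaller or younger animals could look dimmer, but size and stage match. Altered GFP folding or gut autofluorescence could mislead, but neither would reproduce the pattern in the endogenous transcript. Blind imaging on three days makes selection bias or one odd batch unlikely.

D-glucose lowers the signal by 46 percentage points, whereas L-glucose lowers it by one, with an interval running from a seven-point fall to a five-point rise. Even the unfavourable end is only about 15 percent of the D-glucose effect.

I conclude that added osmolarity accounts for essentially none of the response, and plausibly no more than about a seventh. The reduction depends on something specific to D-glucose, although these data do not separate sensing, uptake and metabolism. I am confident in this reading and see no need for another osmotic control.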